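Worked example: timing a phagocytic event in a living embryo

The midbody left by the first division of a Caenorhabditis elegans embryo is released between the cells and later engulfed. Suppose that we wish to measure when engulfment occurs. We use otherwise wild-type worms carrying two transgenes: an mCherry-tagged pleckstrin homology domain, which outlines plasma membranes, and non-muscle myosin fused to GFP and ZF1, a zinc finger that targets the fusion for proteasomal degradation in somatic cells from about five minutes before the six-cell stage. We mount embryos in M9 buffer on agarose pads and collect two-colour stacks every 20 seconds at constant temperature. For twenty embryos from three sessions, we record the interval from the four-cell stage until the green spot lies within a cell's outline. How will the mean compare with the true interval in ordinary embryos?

Let's put the clocks side by side. The first division finishes roughly 15 minutes before the four-cell stage, and the six-cell stage follows roughly 10 to 15 minutes after it. Degradation therefore starts some 20 minutes or more after our midbody forms. By then it has been released and is wrapped in its own membrane, beyond the reach of cytoplasmic proteasomes. Our green spot should persist while the somatic background fades, making it easier to follow.

Could the tag alter engulfment by removing myosin that the engulfing cell needs? We would have to lose a substantial share of the working motor before uptake. But these worms retain their endogenous, untagged myosin genes, and degradation targets the added fusion. Some untagged molecules might be lost through assembly with tagged ones, but the proteasome generally removes the ubiquitinated subunit and spares its partners. We should be left with roughly the normal supply. The tag also sits inside the released midbody, so it is not on the surface that the engulfing cell recognises. A delay of minutes from this source is unlikely.

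Now let's size up the measurement. Sampling every 20 seconds makes us late by about 10 seconds on average, but that applies to both ends of the interval and largely cancels. The midbody is roughly a micrometre across, comparable to our axial resolution, so deciding when it lies inside an outline may be uncertain by a few frames. That is roughly a minute or less, against an interval on the order of ten minutes. We need only several dozen stacks, which embryos tolerate at modest illumination.

We should therefore expect the mean to lie close to the true interval in ordinary embryos at the same temperature, within roughly a minute, with no appreciable shift caused by the ZF1 tag.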